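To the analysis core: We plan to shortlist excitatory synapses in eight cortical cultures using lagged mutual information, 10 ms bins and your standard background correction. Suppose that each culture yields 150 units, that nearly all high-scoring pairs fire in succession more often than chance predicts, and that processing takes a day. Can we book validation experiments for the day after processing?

Reply: Your schedule relies on a score that can be high for two reasons, and such scores can single out the wrong cases. Merged land cover maps, for instance, blend vegetation cover with agreement among sources, so a species in badly mapped country can seem to shun most habitats.

Mutual information rises when a spike predicts either firing or silence. Even among excitatory cells, anticorrelated and mostly unconnected pairs can therefore crowd the top ranks, wasting validation time unless they are discarded.

That requires many high scorers to fire in succession less often than chance predicts. On your supposition, nearly all do so more often. Their lagged correlations are positive, so filtering by sign would barely change your list. Run the standard pipeline and book the following day to test its candidates.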